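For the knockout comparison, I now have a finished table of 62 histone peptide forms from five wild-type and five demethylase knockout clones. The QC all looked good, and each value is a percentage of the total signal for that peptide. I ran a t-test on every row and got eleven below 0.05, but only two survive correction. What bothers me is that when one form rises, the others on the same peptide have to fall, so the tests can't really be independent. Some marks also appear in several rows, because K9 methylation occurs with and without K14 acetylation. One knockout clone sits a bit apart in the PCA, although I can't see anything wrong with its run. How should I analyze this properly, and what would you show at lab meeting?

I would sum the forms into individual marks and test those with limma. For example, total K9me2 is K9me2 with and without K14ac. Logit-transform the proportions, replacing occasional zeros with half that mark's smallest value, and keep clones as your replicates. Limma shares variance information across marks, which helps with five per group.

You're right about the dependence, but it doesn't invalidate each test, and Benjamini-Hochberg correction remains reasonable. It mainly affects interpretation, since your eleven hits may reflect only a few events. If the demethylase has a known substrate, make the substrate-to-product log ratio your main test. Keep the 62 forms as a secondary analysis, using centered log ratios within each peptide, to catch changes specific to a combination.

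Keep the outlying clone. Check its PCA loadings, residual protein, growth rate and preparation batch, then rerun without it to see whether the effects hold. Shifts in H4K20 methylation often reflect proliferation.

At lab meeting, show the labeled PCA, stacked bars for the target peptide, dot plots of key marks with all ten clones, and effect sizes with confidence intervals and adjusted p-values. Plot percentages, since they're easier to read, and mention that the original analysis gave two corrected hits, with the other nine being leads.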